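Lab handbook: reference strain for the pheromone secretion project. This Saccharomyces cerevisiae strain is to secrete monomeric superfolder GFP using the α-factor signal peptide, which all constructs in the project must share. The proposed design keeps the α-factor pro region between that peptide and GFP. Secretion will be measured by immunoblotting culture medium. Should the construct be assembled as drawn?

GFP is secreted into the medium only after crossing into the endoplasmic reticulum, so the band depends on the leader getting it across. The Ost1 signal peptide does this by itself, and adding the pro region behind it lowers secretion in this yeast. Our construct uses the α-factor signal peptide, however, and behind that peptide the pro region is needed for efficient entry.

1. Retain the whole pro region. Without it, this GFP stays mostly in the cytosol and very little is secreted.
2. Preserve the processing sites and join GFP in frame, so that Kex2 and Ste13 can remove the leader.
3. Choose several clones of equal copy number, so that gene dosage does not confuse later comparisons.
4. Blot both cells and medium, including a control lacking the pro region on the first run. Results with leaders are not uniform across labs, and this confirms the benefit in our strain.
5. Run mature GFP alongside, because a larger secreted band can indicate incomplete processing.
6. Freeze a clone with the complete α-factor leader and a correctly sized product as the project reference.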